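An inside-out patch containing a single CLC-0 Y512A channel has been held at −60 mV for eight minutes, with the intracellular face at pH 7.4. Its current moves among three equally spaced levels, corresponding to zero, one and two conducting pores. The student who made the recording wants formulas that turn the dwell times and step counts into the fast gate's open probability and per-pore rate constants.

Suppose each pore opens independently at rate α and closes at rate β. With both shut, either can open, so fast zero-current dwells are exponential with mean τ₀ = 1/(2α), here about 10 ms.

Let Tᵢ be the time at level i and Nᵢⱼ the number of steps from i to j. Closed pores accumulate time 2T₀ + T₁, and open pores accumulate 2T₂ + T₁. Dividing events by available time gives α = (N₀₁ + N₁₂)/(2T₀ + T₁) and β = (N₂₁ + N₁₀)/(2T₂ + T₁). Likewise, Po = (T₁/2 + T₂)/(T₀ + T₁ + T₂).

However, a slow gate also shuts both pores together, and in Y512A it still does so about once per second under these conditions. This inflates T₀, depressing Po and α while largely sparing β. If slow closures occupy 10% of the time and the true Po is 0.6, α comes out about 20% low. Some last under 200 ms and overlap the fast tail, so deleting visible gaps is insufficient.

The exponential supplies a better rule. Only e⁻⁵ of fast closures, under 1%, outlast 5τ₀, and they hold 6e⁻⁵, about 4%, of fast zero-current time. The procedure follows.

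1. Locate slow closures in a 5 Hz filtered copy, and idealize a separate 100 Hz copy into three levels.
2. Fit τ₀ to the initial straight segment of the semilog cumulative zero-current dwell distribution.
3. Remove each zero-current event exceeding 5τ₀, about 50 ms, with all its time and both transitions. Reassess this conventional cutoff whenever voltage, chloride, pH or temperature changes.
4. Apply the formulas, correcting for missed events if dwells approach the dead time.
5. Confirm that τ₀ ≈ 1/(2α) and that occupancies follow (1−Po)², 2Po(1−Po) and Po². Because N₁₂/T₁ estimates α without T₀, a larger value signals leftover contamination.
6. Report the excluded time fraction and the sensitivity to cutoffs between 4τ₀ and 10τ₀.

The briefest slow closures survive any cutoff, so failed checks require a model with inactivated states. C212S appears much cleaner, on limited evidence, and deserves the same checks.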